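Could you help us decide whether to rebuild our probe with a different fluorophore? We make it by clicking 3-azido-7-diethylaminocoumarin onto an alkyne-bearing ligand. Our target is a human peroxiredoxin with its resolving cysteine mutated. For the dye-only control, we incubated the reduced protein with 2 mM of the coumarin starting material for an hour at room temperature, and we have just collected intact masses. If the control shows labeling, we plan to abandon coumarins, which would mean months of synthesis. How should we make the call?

Repeat the control with the corresponding aminocoumarin before changing fluorophores. Your starting material carries an azide that the finished triazole lacks. At millimolar concentration, that group can modify a reactive thiol within an hour without copper or alkyne, so your present control could condemn a perfectly good dye.

1. Deconvolute the existing data on both sides of the reduced parent mass. Allow for unmodified protein, a sulfenamide at 258.28 − 28.01 = +230.27 Da, and sulfur loss at −32.06 Da. Keep the last distinct from dehydroalanine at −34.08 Da.
2. Run vehicle-only and thiol-blocked samples. Both products should be absent if they require the free cysteine.
3. Soften the ion source. If the −32 Da signal gives way to adduct, fragmentation is likely, and counting only the adduct underestimates modification.
4. Test the amine at matched concentration and time. If only the azide labels the protein, this control gives you no reason to abandon coumarins.

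Evidence for this reaction in proteins is narrow and does not establish it at micromolar concentrations, so use a time course to measure it at your working dose.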